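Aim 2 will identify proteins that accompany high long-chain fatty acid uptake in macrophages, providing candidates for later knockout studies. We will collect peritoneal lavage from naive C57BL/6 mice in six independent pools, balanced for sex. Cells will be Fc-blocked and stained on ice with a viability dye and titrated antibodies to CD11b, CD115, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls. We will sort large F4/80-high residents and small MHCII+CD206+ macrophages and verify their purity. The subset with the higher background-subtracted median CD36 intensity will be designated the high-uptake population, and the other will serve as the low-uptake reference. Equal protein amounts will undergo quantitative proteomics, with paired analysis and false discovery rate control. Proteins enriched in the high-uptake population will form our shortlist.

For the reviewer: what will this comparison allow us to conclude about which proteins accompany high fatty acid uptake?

The two populations are labeled high and low uptake on the basis of surface CD36, but uptake itself is never measured. CD36 does facilitate the entry of long-chain fatty acids, so the choice is understandable. Net uptake, however, also depends on other routes across the membrane, on trapping by acyl-CoA synthetases, on binding proteins, and on how quickly the cell stores or oxidizes what enters. The subset with more CD36 need not take up more fatty acid.

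The technical controls are sound. Fc blocking, titration and fluorescence-minus-one controls make a staining artifact unlikely, purity checks address mixed sorts, and six paired pools with false discovery rate control should give reproducible protein differences. None of these tests the functional label. Cell size adds a further difficulty, since large residents may stain more brightly simply because they have more membrane, whereas the proteomes are compared per unit of protein.

These subsets also differ in origin and specialization, so I would expect many proteins to separate them whichever has the greater uptake. The experiment would yield a convincing list even if the labels were reversed, and nothing in the data would reveal the mistake. Finding CD36 or its coregulated partners on that list would be largely circular. The later knockouts could then be spent on proteins enriched in the less active population.

As written, the comparison will support conclusions about which proteins distinguish large from small peritoneal macrophages. I am confident that it cannot establish which accompany high uptake, although the CD36 ranking may turn out to be correct.

I recommend assigning the labels by direct measurement before committing to proteomics. Aliquots of each pool should receive a brief pulse of albumin-bound fluorescent long-chain fatty acid, such as BODIPY FL C16, at 37°C, with an ice-cold control for surface binding and with signal adjusted for cell size. The CD36 antibody should be omitted from these aliquots because it could interfere with uptake. If one subset is consistently higher, the proteomics can proceed with that assignment, yielding candidates that may still reflect subset identity. If neither is, this pair is unsuitable for the aim.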